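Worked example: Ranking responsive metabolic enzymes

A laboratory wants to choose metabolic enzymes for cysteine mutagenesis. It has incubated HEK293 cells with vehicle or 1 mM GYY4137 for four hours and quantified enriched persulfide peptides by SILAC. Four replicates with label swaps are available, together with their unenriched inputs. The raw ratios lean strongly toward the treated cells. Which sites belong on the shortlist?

Cells carry persulfides before any donor is added, so only a rise over vehicle demonstrates induction. That rise can be almost absent after a brief pulse of NaSH or Na₂S, even when polysulfide raises most sites. Experience with these salts is mixed, however. They can increase total persulfidation in other cells within 1 to 24 hours, and the discrepancy has not been tested. Anyone using them should check their own cells and assay beside a polysulfide control.

Here the cells received a slow-release donor for hours, a treatment that can raise most quantified sites in this line. The upward lean is therefore unsurprising, and the standard analysis applies.

Divide each eluate ratio by the median ratio of non-cysteine peptides in its input. Do not center the eluate, since that removes the shared response. Drop eluted peptides lacking cysteine and those quantified in fewer than three replicates. Test the log ratios against zero with a one-sample t-test, and shortlist enzyme sites that rise at least 1.3-fold with p ≤ 0.05.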